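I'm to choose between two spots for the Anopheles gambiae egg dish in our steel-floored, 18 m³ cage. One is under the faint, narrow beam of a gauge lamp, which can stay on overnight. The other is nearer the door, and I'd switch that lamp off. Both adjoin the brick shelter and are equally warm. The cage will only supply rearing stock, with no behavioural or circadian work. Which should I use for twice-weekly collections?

The obvious objection is that light at night could spoil experiments on daily rhythms, but this cage won't be used for any. What matters more is whether the collector stands out. An animal has to distinguish it from everything around it, and when a vast neighbouring surface gives a similar impression, much of what I hope to collect may be left there.

The steel may well be such a surface, since any sheen could suggest water. With the lamp off, my dish would be an inconspicuous patch amounting to less than a hundredth of the floor. Darkness feels right for a mosquito that lays at night, yet in cages like this the eggs often end up on the metal. I would save a step or two at the door, lose an unknown share of the next generation, and perhaps start doubting the blood meals.

I'll take the spot under the beam and leave the lamp on through every collection night. Two to three days after feeding, I'll put out a 16 cm dish of saturated sponge covered with filter paper, before dusk and close against the shelter. I need to confirm that the lamp runs cool and isn't wired through the room timer, and I'll shade it if much light falls on the steel. The practice comes from one facility's experience, with no set colour or intensity, so I'll use just enough light to show up the paper. Each morning after a collection, I'll search the floor for eggs to see whether the beam needs adjusting.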